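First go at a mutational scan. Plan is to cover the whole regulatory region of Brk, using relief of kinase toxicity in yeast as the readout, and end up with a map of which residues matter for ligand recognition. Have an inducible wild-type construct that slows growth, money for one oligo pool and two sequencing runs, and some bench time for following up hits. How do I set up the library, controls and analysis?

I'd screen one library for both growth and protein abundance. Toxicity relief alone can't map recognition, because unfolding or losing the kinase also rescues growth. SH3 and SH2 also mediate autoinhibition, so some binding mutants may become more toxic.

Before ordering, compare wild type, kinase-dead K219M, activated Y447F, SH3 mutant W44A and SH2 mutant R105L across inducer levels. The binding mutants must separate clearly from wild type. If they don't, try the Y447F background, which removes tail inhibition. Failing that, use yeast display of the isolated domains against labelled ligands. Check now that a GFP fusion preserves toxicity.

Cover roughly residues 2 to 190, including the linker, with all substitutions, giving about 3,600 variants. Use four tiles of around 50 codons, each with its own amplification primers and Golden Gate ends, so paired 150-base reads identify variants without barcodes. Include about 20 synonymous and 10 stop controls per tile. Clone into low-copy, C-terminal GFP fusions in both active and K219M backgrounds, since toxicity would distort abundance measurements. Aim for 100 yeast transformants per variant and keep expression off until selection.

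Grow three independent replicates with and without inducer, sampling at about zero, four and eight doublings and maintaining 1,000 cells per variant. Sort the kinase-dead library into four GFP bins. Spend the first sequencing run on one replicate of both assays and the second on the rest, aiming for 200 reads per variant per sample.

Score growth with Enrich2 or DiMSum, scaling each tile between its synonymous and stop controls. Fit growth against abundance and look for positions where several substitutions depart from that trend despite normal abundance. Map these onto the domain structures and an active-state model, treating hits in the linker or at kinase contacts as probably regulatory.

Finally, remake 10 to 20 hits individually, because stray kinase mutations also rescue growth. Test the purified domains by fluorescence polarisation and thermal melts, reserving "ligand recognition" for those that stay folded but lose binding.

Even a folded pocket mutant could relieve toxicity by disturbing an activating contact with the kinase domain, if Brk relies on one. Before attributing rescue to lost binding, compare ligand-free ¹H-¹⁵N HSQC spectra of labelled domains for wild type, R105L and one or two key hits, using backbone assignments to map the changes. If they reach a predicted kinase contact, flag that growth score as ambiguous and try another substitution.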